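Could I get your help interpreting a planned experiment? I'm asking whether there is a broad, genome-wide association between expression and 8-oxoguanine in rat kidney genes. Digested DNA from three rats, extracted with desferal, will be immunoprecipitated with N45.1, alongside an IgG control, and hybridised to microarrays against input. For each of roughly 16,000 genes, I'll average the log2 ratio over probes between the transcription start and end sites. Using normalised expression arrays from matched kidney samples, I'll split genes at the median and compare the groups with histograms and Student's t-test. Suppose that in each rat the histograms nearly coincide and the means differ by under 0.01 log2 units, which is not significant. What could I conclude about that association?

The meaning of a null result depends on how large a difference you could have detected. With about 8,000 genes per group, and assuming for illustration a between-gene standard deviation of 0.3 log2 units, the standard error of the difference is roughly 0.005. Correlation between neighbouring genes would raise that somewhat, but the estimate remains very precise. A difference of 0.01 log2 units is only about 0.7% in enrichment, and you would have seen this small a gap in three separate animals.

A median split does put similar genes on opposite sides of the boundary, so could it have hidden a real trend? Each half also contains all the genes at its own extreme. For roughly normal log expression, the two group means lie about 1.6 standard deviations apart, while the top and bottom deciles lie about 3.5 apart. Under a steady trend, your result would thus imply only around 0.02 log2 units between those deciles, which is still negligible. To escape detection, a sizeable effect would have to be confined to a small subset of genes or cancel within each half, and neither is the broad trend you are asking about. The nearly coincident histograms also argue against a substantial subgroup being shifted in one half.

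Desferal limits oxidation during extraction, and the IgG control lets you confirm that the pull-down is specific. With that control behaving normally, you could conclude that there is no appreciable genome-wide tendency for more highly expressed genes to carry more or less 8-oxoguanine in rat kidney under these conditions. Averaged over the gene body, strongly and weakly expressed genes have essentially the same enrichment.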